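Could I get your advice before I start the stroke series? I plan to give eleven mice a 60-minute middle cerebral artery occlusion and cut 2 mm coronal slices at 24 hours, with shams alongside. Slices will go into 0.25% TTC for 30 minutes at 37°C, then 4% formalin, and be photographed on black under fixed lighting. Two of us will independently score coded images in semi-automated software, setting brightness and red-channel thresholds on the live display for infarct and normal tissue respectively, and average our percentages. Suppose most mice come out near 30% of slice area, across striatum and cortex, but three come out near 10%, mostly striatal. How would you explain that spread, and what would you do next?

A threefold difference in infarct size could arise in the scoring, the staining or the animals. Hand-set thresholds can misclassify pink border tissue and naturally pale white matter, and averaging two observers will not remove a shared bias. However, a mouse coronal slice covers roughly 50 mm², so 30% versus 10% means about 15 versus 5 mm². Shifting a 10 mm boundary by 0.2 mm changes the area by only 2 mm². At 24 hours the contrast is strong, and losing an entire cortical infarct would be obvious on the live display.

The fairly dilute TTC might run short, but 0.25% is about 7.5 mM, so a few millilitres supply tens of micromoles, against a rough need of a few micromoles to colour the cut faces. Only those faces are photographed, and 30 minutes is adequate if they are freely bathed. Understaining would also enlarge the pale area and show in the shams, whereas these three mice have extra red cortex.

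The anatomy points to blood supply. The striatum depends on end arteries and can be irreversibly injured within roughly 30 minutes. The cortex receives collateral flow from the anterior and posterior cerebral arteries, so at 60 minutes modest differences in residual perfusion can decide whether it survives.

The spread is therefore most likely real, with cortex spared in three mice by better collaterals or a less complete occlusion. The series can proceed as planned, recording laser Doppler flow if available, body temperature, weight, and filament size and depth. The next step is to compare the three small infarcts with those records and, if possible, with posterior communicating artery anatomy noted before slicing. They should stay in the analysis unless they fail a preset criterion, such as a flow reduction of at least 70%.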